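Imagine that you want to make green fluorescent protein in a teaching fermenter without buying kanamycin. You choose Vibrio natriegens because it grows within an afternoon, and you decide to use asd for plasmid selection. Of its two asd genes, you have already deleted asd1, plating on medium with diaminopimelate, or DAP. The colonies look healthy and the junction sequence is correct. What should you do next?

It is tempting to repeat the procedure for asd2. But those healthy colonies were still making their own DAP through Asd2, so you have learned nothing about the supplement. Once both enzymes are gone, the wall depends on outside DAP, and this organism appears unable to use it. Expect no double mutants.

The plasmid therefore goes in next. Give your fluorescent protein vector a constitutive asd1, with no asd2 guide target or homology arms, and an origin and temporary marker compatible with your editing plasmid. Now delete asd2 on normal salt-supplemented medium, selecting for both plasmids. At no moment does the cell lack the enzyme.

Your mutants will grow without DAP, so find them by PCR from beyond the arms and sequence both loci. Then cure the editor, drop antibiotics and follow retention over a full run's generations.

We suspect poor import, though that is only an inference from unsuccessful constructions. You can check rescue by editing an empty-vector strain on DAP alongside. If only the complemented cells yield deletions, the supplement probably failed.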